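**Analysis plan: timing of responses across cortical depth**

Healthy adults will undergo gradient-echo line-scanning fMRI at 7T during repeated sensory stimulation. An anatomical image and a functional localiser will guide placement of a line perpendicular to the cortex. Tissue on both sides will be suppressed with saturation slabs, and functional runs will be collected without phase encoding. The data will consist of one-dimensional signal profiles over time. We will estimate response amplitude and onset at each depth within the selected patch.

**Rationale.** We will establish the line's actual width before interpreting depth profiles. Thick vendor slabs have gradual edges and can leave a line several times wider than the prescribed gap, with all surviving signal entering the profile. Some systems achieve roughly 7–9 mm at +4 mm, whereas others must overlap their slabs. Because this variation is not well understood, the gap will be determined locally.

**Calibration.** Slabs of thickness T will be centred at ±(T + G)/2, with negative G denoting overlap. We will collect phase-encoded images using the functional timing, including one without saturation. G will begin at or slightly above the intended positive gap and decrease stepwise. Narrowing also suppresses the line, so the series will extend into overlap only while sufficient centre signal persists.

**Measures.** About ten cross-line profiles will be averaged per setting to obtain the full width at half maximum (FWHM) and retained centre signal. Leakage, the outside signal divided by the total, will be computed against both the FWHM and the intended width, since the FWHM alone is lenient towards broad lines.

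**Decision.** We will adopt the narrowest setting that preserves adequate temporal SNR, anticipating about 6–9 mm. This will be accepted where activation is broad and the cortex is flat across that width.

**Smaller targets.** Where about 4 mm is required, we will program four Shinnar–Le Roux bands. The inner pair will be 3 mm apart and 15 mm thick, with time-bandwidth product 19, duration 7.8 ms and flip angle 110°. The outer pair (120 mm, product 2.7, 3.8 ms, 120°) will have their soft edges clear of the line. Root flipping will lower peak RF power, and TR will stay near 250 ms because SAR becomes limiting around 200 ms.

**Quality control and reporting.** Every session will include a saturated, phase-encoded image to check width, centring and residual fat. Amplitudes and onsets will be reported alongside the measured width.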